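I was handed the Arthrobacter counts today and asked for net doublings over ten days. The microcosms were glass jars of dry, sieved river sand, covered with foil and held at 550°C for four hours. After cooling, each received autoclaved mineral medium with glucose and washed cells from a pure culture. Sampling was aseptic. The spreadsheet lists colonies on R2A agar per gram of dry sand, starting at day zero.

Four hours at 550°C in the final jars is what matters here. I would worry about resident bacteria if this were dried soil that had only been irradiated, since resistant cells can survive high doses, regrow on wetting and pass for the inoculant. Nothing survives this furnace treatment, which burns off organic matter, and the medium was autoclaved. I can therefore read the colonies as Arthrobacter without further treatment. I will calculate log2(day-ten count/day-zero count) for each jar and report the mean and spread.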